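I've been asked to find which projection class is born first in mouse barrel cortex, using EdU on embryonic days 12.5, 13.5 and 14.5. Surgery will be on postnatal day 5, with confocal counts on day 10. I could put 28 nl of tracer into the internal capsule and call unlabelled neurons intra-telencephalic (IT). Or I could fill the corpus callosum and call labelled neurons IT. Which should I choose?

The first option defines a class by a missing signal. Whenever a label reaches only part of its target, the remainder joins the negatives and passes for something else. Soon after a mouse heart attack, a fluorescent reporter misses most activated fibroblasts, probably because it lags behind the protein it reports. The supposedly inactive fraction is then full of active cells.

My negatives would be contaminated according to birthday, the very thing I'm comparing. Small capsule injections mainly catch neurons born on day 13.5 and almost none from day 12.5. That earlier cohort lacks callosal label too, yet I'd call it IT and could get the order backwards.

So I'll take the callosal route. Immature IT neurons broadly send axons there, many of which are later pruned, so surgery must stay on day 5. I'll saturate the tract with 0.5% fluorescent cholera toxin B, about 460 nl at each of two sites, and count in the opposite hemisphere. I'll reject poorly filled brains and treat negative deep-layer cells as only presumptively extra-telencephalic.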